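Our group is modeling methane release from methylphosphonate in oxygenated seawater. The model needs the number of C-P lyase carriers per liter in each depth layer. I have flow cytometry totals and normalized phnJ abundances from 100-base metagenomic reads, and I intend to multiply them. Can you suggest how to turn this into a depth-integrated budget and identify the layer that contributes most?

Those abundances arise when software assigns fragments of about 33 amino acids to similar reference proteins. Fragments with other functions can pass even well-tuned filters. Where carriers are scarce, phnJ may run roughly ten times higher than its partners and reverse the depth profile, sending your budget to the wrong layer.

Secure that input first. Count phnI and phnM as well, confirming co-occurrence and copy numbers in reference genomes. For each subunit, divide hits by length and copies per carrier, then by the mean length-normalized hits of several universal single-copy genes.

Require all three to match in magnitude, taxonomy and depth pattern. Where they differ, recalculate from shared lineages and search the excess reads against a broad protein database. False matching is unproven until checked, and missing references can lower a count.

Then multiply carrier fraction by cells per cubic meter, layer thickness and an independently measured per-carrier rate, and sum the layers. Genes alone supply no rate. If the subunits still conflict, run the budget with each, provisionally prefer the lower plausible inputs, and name a leading layer only if every run agrees.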